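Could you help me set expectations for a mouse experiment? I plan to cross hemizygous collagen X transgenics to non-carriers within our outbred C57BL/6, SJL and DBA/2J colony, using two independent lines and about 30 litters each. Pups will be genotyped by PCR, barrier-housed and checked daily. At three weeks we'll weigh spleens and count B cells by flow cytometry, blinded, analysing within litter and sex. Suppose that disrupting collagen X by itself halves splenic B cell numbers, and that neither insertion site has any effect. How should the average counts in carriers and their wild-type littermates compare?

The cytometer reports cells bearing your B cell marker, and converting that to a number per spleen depends on total cell recovery. Anything that changes spleen size or B cell development feeds into that number, including the C57BL/6, SJL and DBA/2J alleles segregating in your colony. The useful question is what you would see if collagen X disruption did nothing.

Individual pups would still vary, perhaps widely, but carriers and non-carriers would average the same. They share parents, and unlinked modifiers are inherited independently of the transgene. Comparing within litter and sex also removes much of the maternal and age variation. To mimic or cancel a halving, a strong modifier would have to travel with the transgene, and do so in the same direction in two independent lines. That is unlikely. Modifiers could make some carriers more severely affected than others, but with roughly 100 pups per genotype per line, they should widen the spread without hiding the average effect.

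The other thing that could hide the signal is losing the worst-affected carriers before sampling, since survivors would look milder. Erasing a twofold difference would take heavy, selective loss, and nothing you describe implies that. Your daily checks and the expected 1:1 genotype ratio would reveal it, particularly if you genotype any pups found dead.

Under your assumptions, expect carriers to average about half as many splenic B cells as their wild-type littermates in both lines, with some overlap between individuals. Make the comparison in absolute B cells per spleen, since the percentage may fall less if the whole spleen shrinks. The mixed background is no reason to change your design or that expectation.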